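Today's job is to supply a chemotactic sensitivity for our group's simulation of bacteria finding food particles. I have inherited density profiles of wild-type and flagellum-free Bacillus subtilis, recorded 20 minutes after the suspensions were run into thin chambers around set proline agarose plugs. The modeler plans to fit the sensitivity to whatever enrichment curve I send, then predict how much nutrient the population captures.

Ordinarily I would divide wild type by the non-swimmers, but that denominator may fall almost to zero beside the gel. Filling probably leaves undisturbed liquid there, which swimmers cross in seconds and non-swimmers may take hours to populate. The fit would interpret mere access as strong chemotaxis and overpredict nutrient capture.

So I need swimming baselines: wild type with buffer plugs, and a motile mutant lacking the proline receptor with proline plugs. I will ask for about four plugs each, viewed on opposite sides at 20 minutes. Measuring from the agarose edge, I will bin at 10 µm, scale every curve to its outer plateau, and divide the responding curve by each baseline. Those ratios go to the modeler. The non-swimmers will only tell me the gap width, read at half their plateau.

I cannot assume our chambers have this gap, since the evidence is narrow and the mechanism untested. I will check that it appears straight after loading without proline, excludes cell-sized beads, and lets swimmers through.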